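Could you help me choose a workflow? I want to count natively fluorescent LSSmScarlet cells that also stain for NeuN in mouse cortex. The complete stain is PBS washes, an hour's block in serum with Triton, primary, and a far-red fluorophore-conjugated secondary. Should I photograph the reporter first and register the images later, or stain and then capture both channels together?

Reading a fluorescent protein after immunostaining does raise the question of whether it survives the reagents. A treatment included for the stain's sake can destroy the reporter: in HRP protocols, even 0.3% hydrogen peroxide for 15 minutes can quench LSSmScarlet completely, and photographing first is one way around that.

But that loss requires peroxide, and your protocol has none. Your block is serum, which reduces nonspecific antibody binding, and your secondary needs no enzyme reaction. Registration would add work and alignment errors. Stain as planned, capture both channels in one session, and count the double-labelled cells directly.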